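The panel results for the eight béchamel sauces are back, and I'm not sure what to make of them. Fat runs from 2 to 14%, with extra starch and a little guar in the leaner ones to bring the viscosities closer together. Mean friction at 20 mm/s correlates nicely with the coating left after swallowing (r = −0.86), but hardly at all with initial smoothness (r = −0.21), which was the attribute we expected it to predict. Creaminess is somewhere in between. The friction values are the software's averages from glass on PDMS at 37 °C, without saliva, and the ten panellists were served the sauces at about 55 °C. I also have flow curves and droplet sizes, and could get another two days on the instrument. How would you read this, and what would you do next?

I'd read this as a sensible result. Friction at 20 mm/s and 37 °C probably reflects a thin, fatty film, much like the one left after swallowing. Initial smoothness is judged on a thicker, hotter layer, where viscosity and any lumps or swollen starch matter more. Creaminess draws on both, so it should fall in between.

The main caution is that fat could be driving both friction and coating, and starch and guar change along with it. With eight sauces, the 95% interval on −0.86 is roughly −0.39 to −0.97, while −0.21 is too uncertain to rule out a relationship.

Before booking the instrument, check that the panel actually separated the sauces on smoothness, using an ANOVA with sauce and panellist as factors. If all eight were similarly smooth, there's nothing to predict.

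Then see whether the software pooled repeated sweeps or dropped the first. Friction can fall more between sweeps in lean, thickened sauces, so either could hide how they differed when fresh. Average only same-numbered sweeps across loadings and redo the correlations for each. Smoothness might follow the first and coating the later ones, though any match needs confirming on new sauces.

Next, plot each attribute against friction, fat, droplet size and viscosity at about 50 s⁻¹, ideally at serving temperature. Take these one at a time, and see whether friction beats fat alone or one sauce carries the correlation. Look at the raw friction traces too, since averages can hide fluctuations that might relate to smoothness.

I'd spend the first day running all eight at 55 °C, covered, from about 0.01 to 200 mm/s, with two or three fresh loadings each. Again keep the sweeps separate, as the first is closest to the sauce as served, and match the panel's holding time, because béchamel changes on standing. On the second day, hold at 20 mm/s and 37 °C, add saliva (artificial if necessary) and follow friction for two minutes to see how the film survives. Include amylase, since the lean sauces depend on starch and should change most.

If the hot, early readings track smoothness, your original conditions or averaging were probably the mismatch. If they don't, check for starch or protein clumps under a microscope and report friction as a promising measure of coating. To show that it tells you more than fat content, include two sauces with equal fat but different friction in the next panel.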